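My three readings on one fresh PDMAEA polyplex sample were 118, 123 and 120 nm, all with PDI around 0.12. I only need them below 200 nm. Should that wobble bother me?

No, that is ordinary DLS repeatability. Your readings average about 120 nm with a standard deviation of roughly 2%, and they show no steady upward drift. A PDI of 0.12 indicates a fairly narrow distribution for polyplexes, and you are comfortably below 200 nm.

Record it as 120 ± 3 nm from three readings of one sample and carry on. If the number is going into a paper, measure three independent preparations, since mixing usually contributes more variation than the instrument does.

Use the polyplexes fresh and at a consistent time after mixing, say 20 to 30 minutes, because PDMAEA gradually hydrolyses and loosens its hold on the nucleic acid. If you measured in water or low-salt buffer and the limit also applies in culture medium, take one reading there too, as salt can make them grow.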